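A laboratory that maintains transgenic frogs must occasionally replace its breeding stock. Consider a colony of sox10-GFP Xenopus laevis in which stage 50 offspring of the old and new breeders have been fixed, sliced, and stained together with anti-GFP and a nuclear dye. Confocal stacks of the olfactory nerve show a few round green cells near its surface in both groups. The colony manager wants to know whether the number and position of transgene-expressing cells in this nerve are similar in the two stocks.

Direct counting in the GFP channel is the appropriate method.

Such counts cause trouble when they are taken as counts of olfactory ensheathing cells. In the larval nerve, sox10-GFP marks only a few round, mostly superficial cells of unknown identity, even after enhancement. The fusiform cells that wrap axon bundles are revealed by vimentin, which labels on the order of 300 cells throughout the nerve. Laboratories do not all find the same pattern, so readers studying glia should test both markers in their own line.

The manager's question, however, concerns expression of the transgene itself. GFP is the very thing being measured, and the comparison holds whatever the cells turn out to be. The ordinary procedure applies.

1. Confirm that both groups were imaged with the same settings and that each stack spans the whole nerve. A stack that clips the surface can miss much of a superficial population.
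2. Code the files so that the scorer does not know the parentage.
3. Define the nerve from its exit at the olfactory epithelium to its entry into the bulb, and apply those boundaries throughout.
4. Choose one detection threshold above background. Count each GFP-positive cell body containing a nucleus, following it through adjacent planes to avoid counting it twice.
5. Record each cell's position along the nerve and its distance from the surface.
6. Average the left and right counts to obtain one value per larva, retaining any zeros.
7. Plot the values by stock and clutch, and report the difference with its uncertainty. When counts are small, a cell or two can produce a large percentage change, so absolute differences are more informative.

The results are entered in the colony record as sox10-GFP-positive cells per nerve, with representative images from each stock.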